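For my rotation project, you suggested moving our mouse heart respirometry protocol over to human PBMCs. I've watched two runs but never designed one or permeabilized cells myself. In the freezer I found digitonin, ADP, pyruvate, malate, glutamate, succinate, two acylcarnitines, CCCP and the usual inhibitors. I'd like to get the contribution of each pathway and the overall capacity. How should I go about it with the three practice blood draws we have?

Use the first draw to find the digitonin dose, the second to try a short protocol, and the third to repeat it. PBMCs respire far less than heart, so small substrate effects can disappear into noise. Expect roughly a million cells per mL of blood, and aim for 4 million per 2 mL chamber, freshly isolated, in MiR05 at 37 °C. Include a slow wash to remove platelets.

On draw one, add rotenone (0.5 µM), succinate (10 mM) and ADP (2.5 mM), then digitonin in steps of 1 to 2 µg/mL. Respiration rises as the cells open. Choose the lowest dose giving the maximum, and confirm in the other chamber that cytochrome c (10 µM, which you may need to order) adds under 15%. Keep cell density constant thereafter.

On draw two, run duplicates, waiting for each plateau. Add pyruvate (5 mM), malate (2 mM), glutamate (10 mM) and digitonin for leak, ADP for complex I-linked respiration, and succinate for the combined rate. Titrate CCCP in 0.5 µM steps for overall capacity, add rotenone for complex II-linked capacity, and finish with antimycin A (2.5 µM) for the background to subtract. The pathways share downstream complexes, so their rates won't add up. If your heart protocol includes octanoylcarnitine, leave it out of this run, because at 0.5 mM it can lower uncoupled respiration in PBMCs and make you underestimate capacity.

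If that works, repeat it on draw three, using one chamber to test fat oxidation by starting with digitonin, ADP and 0.1 mM malate, then an acylcarnitine. Read the rise above the malate rate, and take overall capacity from the other chamber. Wash thoroughly with ethanol between runs, because rotenone lingers.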